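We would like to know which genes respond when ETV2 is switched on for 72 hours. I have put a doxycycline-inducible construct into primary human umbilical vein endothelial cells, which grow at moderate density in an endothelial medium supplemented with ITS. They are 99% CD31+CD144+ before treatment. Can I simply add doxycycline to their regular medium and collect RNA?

Your cells are endothelial before they ever see doxycycline, and that settles the medium question. ITS contains insulin, which would deserve attention if ETV2 had to convert pluripotent cells. Insulin lowers the purity of that conversion, and an unsuitable base medium can leave most of the culture nonendothelial. One would then seed 100,000–300,000 cells/cm², induce in plain DMEM/F12 and make up the lost cells afterward. Findings on this differ from lab to lab, so test media side by side if you ever move to stem cells.

Here there is no conversion to fail. Withdrawing supplements would stress the primary cells and add a starvation response to your expression data.

Keep the regular medium and density. Set up cultures with and without doxycycline, plus empty-vector cells treated both ways to reveal effects of the drug itself. Use at least three biological replicates, matching passage and feeding times. Verify ETV2 induction, recheck CD31 and CD144 in a spare well, and harvest all groups at 72 hours.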